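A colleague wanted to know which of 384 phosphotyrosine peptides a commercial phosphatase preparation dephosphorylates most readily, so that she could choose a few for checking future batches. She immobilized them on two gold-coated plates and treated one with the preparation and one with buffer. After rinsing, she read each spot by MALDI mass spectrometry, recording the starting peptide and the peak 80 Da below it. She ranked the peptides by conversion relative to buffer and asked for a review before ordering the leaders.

What a phosphatase array can establish depends on what generates its signal. When the signal comes from an antibody against the phosphorylated residue, a spot can fade because phosphate has left or because bound protein keeps the antibody out. Such experiments need an inactive mutant, checks for retained enzyme and confirmation of product in solution before anyone names substrates.

Here the instrument recorded the peak 80 Da below each starting peptide, which is the dephosphorylated product itself. Protein resting on a spot might weaken the spectrum, but it cannot create that mass shift merely by binding. Urea stripping and staining for the enzyme are therefore unnecessary, and her comparison with buffer is appropriate. She can finish in the ordinary way.

1. Keep spots whose peptide peaks stand clearly above noise, and check that the masses match the expected values.
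2. Calculate apparent conversion at each spot as P/(P + S), where P is the product peak area and S is the phosphopeptide peak area.
3. Subtract the corresponding fraction on the buffer plate. This allows for unphosphorylated material left from synthesis or formed during handling.
4. Average any replicates and rank the peptides, treating differences smaller than the scatter as ties. If several leaders have reacted completely, a shorter incubation will separate them.
5. Order the leaders, and record the enzyme amount, time, temperature and buffer so that later batches can be tested alike.

The two peptide forms can ionize with different efficiencies, so absolute conversions would require calibration with known mixtures. The ranking also covers only the peptides on the plate and describes the preparation as supplied. Those limits suit her purpose of comparing batches. Her analysis stands, and she can place the order.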